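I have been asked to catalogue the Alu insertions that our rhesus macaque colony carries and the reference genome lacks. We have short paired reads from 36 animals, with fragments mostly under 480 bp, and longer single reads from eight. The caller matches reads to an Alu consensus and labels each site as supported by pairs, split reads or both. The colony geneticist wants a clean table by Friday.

My instinct is to pad reference Alus slightly, but Alu descends from 7SL RNA, whose loci can match my consensus yet are classed as srpRNA. I'll therefore exclude every candidate within 200 bp of a 7SLRNA annotation.

Ordinary pairs reaching into reference Alus can also suggest insertions hundreds of bases away, so pair-only calls need Alus padded by one fragment length, 480 bp per side. Long, uniquely anchored split reads don't depend on fragment length and skip that mask. Neither width is proven optimal, so I'll plot call density against distance to both annotations.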